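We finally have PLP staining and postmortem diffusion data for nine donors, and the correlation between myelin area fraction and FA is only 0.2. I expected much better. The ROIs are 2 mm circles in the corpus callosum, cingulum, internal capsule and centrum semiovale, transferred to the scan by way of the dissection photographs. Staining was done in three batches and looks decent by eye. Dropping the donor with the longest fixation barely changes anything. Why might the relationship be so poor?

My best bet is that fiber geometry is swamping the myelin signal. Crossing fibers give the centrum semiovale low FA despite abundant myelin. Color your scatterplot by region, then refit with region and batch as fixed effects and donor as a random effect. If a relationship emerges in the coherent tracts, try radial diffusivity too.

Next, check whether PLP area fraction is saturating, as it often does in dense white matter. If values bunch near the ceiling, try Luxol fast blue optical density on adjacent sections, stained in one run.

Misplaced ROIs could also contribute, especially in the thin cingulum. Shift them 1 to 2 mm, and if FA changes sharply, redraw them in tract centers using local landmarks. If whole-slab photos align poorly near the midline, register each hemisphere separately and blend the transforms, since the hemispheres can shift between scanning and cutting.

Even then, expect a modest correlation, since FA isn't specific to myelin.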